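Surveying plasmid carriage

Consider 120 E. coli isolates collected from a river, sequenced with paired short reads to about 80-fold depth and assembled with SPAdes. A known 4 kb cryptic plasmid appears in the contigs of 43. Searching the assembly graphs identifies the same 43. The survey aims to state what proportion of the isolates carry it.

So far, 43 of 120 is a minimum. Contigs and graph come from one simplification process, which can erase a whole plasmid even at good depth. Expect perhaps a few percent of plasmids to vanish, though evidence is limited and yours may fare very differently.

Return to the reads for all 77 negatives, mapping them to the plasmid alongside each isolate's assembly. Nearly full coverage, with a plasmid-to-chromosome depth ratio like that of known carriers, indicates presence, and plasmidSPAdes may recover the sequence. If sufficient reads give no plasmid-specific coverage, report "not detected in the reads".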